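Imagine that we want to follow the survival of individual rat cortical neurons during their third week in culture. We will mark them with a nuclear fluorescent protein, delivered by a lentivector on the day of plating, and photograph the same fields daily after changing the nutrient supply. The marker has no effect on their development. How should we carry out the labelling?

Add your usual dose of vector at plating, just as scheduled. The vector integrates, so the neurons will still carry the marker when you begin imaging.

Now, the mention of a third week may make you think about how hard older neurons can be to transduce. That difficulty concerns their age when the vector arrives. If our protein disturbed development and we had to wait until day 12, vector alone would miss many of them. We would then try Type I-S hyaluronidase from bovine testes, at 10 to 30 units per millilitre alongside the vector, because it increases the proportion transduced. We would retain it only if the gain was useful and our survival measurements stayed the same.

But look at our schedule. These cells meet the vector when freshly plated, and early expression does them no harm. An enzyme would give us another variable to control without solving any problem we have. So transduce at plating with vector alone, confirm that the nuclei are labelled, and start the time course.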